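In a male fruit fly's developing wing, certain slow-growing cells hold less territory than they do in a female's. Nobody knows why, but an experiment that happens to collect more males can appear to have intensified competition between cells.

Ancient dental plaque offers a similar trap. Two related bacteria can be filed as one species, and because their proportions differ between old and modern samples, genes belonging to just one look newly acquired. Both comparisons quietly change who is counted.

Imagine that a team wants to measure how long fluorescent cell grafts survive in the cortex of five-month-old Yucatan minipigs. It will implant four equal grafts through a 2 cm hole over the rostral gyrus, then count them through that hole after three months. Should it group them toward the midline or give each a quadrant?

This census also depends on what is available to count, and members that slip from view register as losses. The grafts are the population, and the growing skull does the selecting. Living grafts could be declared dead, understating survival.

The midline grouping is better because of a particular, so far qualitative, observation: in these pigs, remodeling buries the opening's lateral cortex within 1–3.5 months, while medial cortex stays exposed. The team should space grafts from front to back in the medial half, avoiding the large midline veins, and map nearby vessels. Before declaring any graft dead, it should follow those vessels and uncover the cortex beneath the lateral rim.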